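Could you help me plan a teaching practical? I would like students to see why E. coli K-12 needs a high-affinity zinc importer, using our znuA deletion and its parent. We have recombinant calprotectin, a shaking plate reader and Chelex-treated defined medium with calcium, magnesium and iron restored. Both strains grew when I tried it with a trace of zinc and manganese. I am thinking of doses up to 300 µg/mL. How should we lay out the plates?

Change the medium first. Give the main series 25 µM MnCl₂ and leave out the zinc. Calprotectin captures both metals, so your trace recipe could starve the parent of manganese and erase the contrast you want students to see.

1. Have them calculate the protein's manganese capacity. Dividing 300 µg/mL by 24 gives 12.5 µM, comfortably below the supplement.
2. Keep the buffer volume equal across doses and final calcium near 0.7 mM for tight binding.
3. Dilute overnight cultures 1:20 into unsupplemented Chelex-treated medium for an hour, then 1:50 into wells.
4. Assign comparison rows to neither metal, 25 µM zinc, and both metals.
5. Plot the full curves, then express growth at around 10–12 hours relative to the same strain and medium without calprotectin.

Look for the deletion falling behind with manganese alone and catching up with zinc. Restore minimal zinc to the main series only if a strain cannot grow there even without protein.

This has not worked uniformly across labs, so rehearse it before class, checking that your strains tolerate the manganese.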